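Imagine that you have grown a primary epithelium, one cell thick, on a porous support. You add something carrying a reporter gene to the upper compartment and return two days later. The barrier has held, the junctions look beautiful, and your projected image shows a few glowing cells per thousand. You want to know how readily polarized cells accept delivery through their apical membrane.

Now ask how high those cells are sitting. A projection cannot tell you, and a tight sheet can carry unpolarized passengers whose normally basolateral receptors are exposed. Suppose two cells in a hundred are passengers and a fifth of them glow. You get 0.4% without delivering to a single polarized cell. Score only the uppermost layer, and you select the passengers.

Instead, look from the side. Label nuclei, junctions and cell outlines, and collect confocal sections no more than a micron apart. Define the monolayer before revealing the reporter. Then place each positive using both orthogonal views. Does it share the junctional belt, its nucleus alongside the others, or does it ride above? Count the two kinds separately, and divide integrated positives by all integrated cells.

Be careful, though, because today's passenger may have belonged to the sheet yesterday. Epithelia can push out infected cells while staying sealed, and support for the passenger explanation is only qualitative. Before you say artifact, see whether unexposed cultures have as many passengers, whether earlier positives sit lower, and whether surface washes contain glowing cells.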